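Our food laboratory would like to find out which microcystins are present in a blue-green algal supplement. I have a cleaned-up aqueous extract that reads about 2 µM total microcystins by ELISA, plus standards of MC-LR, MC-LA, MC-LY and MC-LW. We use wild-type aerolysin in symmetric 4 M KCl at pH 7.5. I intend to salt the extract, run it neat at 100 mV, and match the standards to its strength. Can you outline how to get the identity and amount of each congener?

Running a strong extract against equally strong standards usually buys more signal, but here it would damage the events you need. Aerolysin collects microcystins efficiently and can hold each for hundreds of milliseconds. At micromolar levels, expect two-level blockades that often fail to clear. MC-LY and MC-LW can do this even at 50 nM.

1. Measure the standards individually in cis, using 50 nM for MC-LR and MC-LA and no more than 25 nM for MC-LY and MC-LW.

2. Keep everything at 160 mV. Your hydrophobic congeners would occupy the pore too long at 100 mV.

3. Pass the extract through a 0.2 µm filter and dilute it about a hundredfold into buffered 4 M KCl. That gives roughly 20 nM in total, a cautious level for an unknown mixture.

4. Watch the raw current. Each event should reach one level and then recover. If you see steps or prolonged blockage, dilute more and confirm the voltage. If clean events arrive less than once a second, simply wait for more.

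5. Accumulate over 500 events per congener on at least three pores, admitting durations up to 10 seconds.

6. Express depth as 100 × (I₀ − I)/I₀, where I₀ and I are the open and blocked currents. Look for populations within 40–60%. Fit depths with Gaussians and durations with exponentials.

7. Assign peaks by depth, since durations overlap. Neighbours may be just two percentage points apart and can shift in mixtures, so spike a separate aliquot with small amounts of each standard in turn.

8. Get each congener's frequency from an exponential fit of its inter-event times in the unspiked sample. Compare it with blanks and a matching calibration for that congener, then correct for dilution.

The evidence behind these settings is limited and does not cover supplements. Run a dilution series, check spike recovery, and verify against LC–MS/MS before reporting amounts.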